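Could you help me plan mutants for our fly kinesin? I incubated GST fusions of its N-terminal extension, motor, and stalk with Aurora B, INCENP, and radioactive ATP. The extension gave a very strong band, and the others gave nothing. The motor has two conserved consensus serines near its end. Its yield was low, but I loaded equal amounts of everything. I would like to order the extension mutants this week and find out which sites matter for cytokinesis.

Order more motor constructs too. A bacterial motor can misfold and stay blank even when a shorter piece labels efficiently, and equal loading cannot exclude that. How often this happens is unknown, so test yours.

Make fragments of about 200 and 120 residues around both serines, one nested within the other, cutting in loops and keeping flanking residues. Record solubility and repeat the assay with kinase-dead and GST controls. If either labels reproducibly, mutate both serines, however bright the extension is. Seek confirmation in native protein, since truncation can expose buried residues. Shelve the motor only if short, soluble pieces also fail.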